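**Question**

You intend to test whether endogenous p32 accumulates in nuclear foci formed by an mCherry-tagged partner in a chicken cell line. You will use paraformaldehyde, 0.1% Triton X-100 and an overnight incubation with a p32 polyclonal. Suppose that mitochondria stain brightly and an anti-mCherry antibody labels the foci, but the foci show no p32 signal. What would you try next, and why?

**Model answer**

Neither positive result involves this probe meeting this target in the place of interest. A molecule's state can make it unrecognisable in one pool while another pool is read normally. On blots, one antibody underreads the sugar-laden, secreted form of the lipid carrier ApoE, possibly because the sugars obstruct it, and so secretion looks low.

The foci could likewise be an underread pool, and I might abandon a real association. A p32 antibody can miss nuclear puncta even while detecting the protein in nucleoplasm and cytoplasmic clumps. The cause is unsettled. Anti-mCherry shows that an antibody can enter, but says nothing about whether p32's epitopes are available.

I would therefore give the same antibody foci known to contain its target. I would replace approximately the first 75 residues of p32 with GFP, removing the mitochondrial address, coexpress the partner, and repeat the staining with far-red detection.

If antibody signal follows GFP into the foci, my negative supports no detectable enrichment. If the fusion never enters them, the antibody remains unvalidated. If green foci go unstained while diffuse fusion stains, the assay is blind. I would then try another fixative or antibody, neither a proven cure, and repeat this control.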